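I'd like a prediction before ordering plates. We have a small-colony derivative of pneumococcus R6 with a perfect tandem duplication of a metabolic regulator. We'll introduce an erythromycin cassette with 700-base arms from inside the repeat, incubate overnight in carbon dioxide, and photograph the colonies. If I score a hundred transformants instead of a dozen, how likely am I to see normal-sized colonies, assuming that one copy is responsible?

That calculation needs a number you don't have: how the transformants divide between two possible insertion sites. Sampling more helps when an outcome is merely uncommon, but its frequency can't be read from the symmetry of the design, and it might be zero.

For you, the informative outcome is disruption of whichever regulator copy keeps colonies small. If that makes up 5% of independent clones, you need 59 for a 95% chance of seeing it. At 1%, you need 299. A hundred small colonies could therefore persuade you that the copies cover for each other when only one had ever been touched.

This is a real possibility. Despite identical sequences, one tandem copy can account for every knockout recovered, while the other appears to cause the phenotype. We know neither why nor how commonly this happens.

Start with twelve clones from separate transformations, to avoid siblings, and assign every insertion. Use a primer past the insertion site together with one outside the repeat for the first copy, or one bridging the junction for the second. Make sure the duplication is still present, particularly in any large colony. If all twelve fall on one side, stop picking. Compare the two upstream regions in reporters, and attempt the missing knockout with an arm specific to its position, bearing in mind that this redesign is untested.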